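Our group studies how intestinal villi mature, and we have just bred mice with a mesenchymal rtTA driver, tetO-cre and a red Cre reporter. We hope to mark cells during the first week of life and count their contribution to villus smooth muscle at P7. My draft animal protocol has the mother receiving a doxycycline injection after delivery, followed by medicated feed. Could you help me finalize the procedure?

Move the injection from the mother to the pups. Each should receive doxycycline once at P0, intraperitoneally, at 100 mg/kg. Both treatments in your draft reach the litter through milk, probably in insufficient amounts, and the resulting gaps in labeling would shrink the apparent contribution to smooth muscle.

Specify individual weighing, a 30-gauge or finer needle and a check for backflow. With 10 mg/mL drug in sterile saline, multiply the weight in grams by ten to get microliters, giving 17 µL for 1.7 g. Keep the medicated feed, at 625 mg/kg from birth until harvest, and withhold it during pregnancy so that embryonic populations stay unmarked.

Write a small route comparison into the protocol too. The case for direct dosing is thin and comes from lung mesenchyme, so your intestinal driver may respond adequately to maternal treatment. Assign separate litters to pup injection plus feed, feed alone and no drug. For each, count the fraction of driver-expressing cells that are red, and settle the regimen before scoring muscle markers.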